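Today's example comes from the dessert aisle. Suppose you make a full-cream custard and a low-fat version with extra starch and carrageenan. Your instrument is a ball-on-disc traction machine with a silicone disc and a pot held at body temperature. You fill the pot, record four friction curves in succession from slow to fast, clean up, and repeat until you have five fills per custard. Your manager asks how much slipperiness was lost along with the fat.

Sort your curves by their position in the run before you average anything, and hold on to the first ones. At each speed, add the five first-curve values for a custard and divide by five. Get their standard deviation, then repeat for positions two, three and four. That gives you four plots against log speed, each with both custards.

Why not call curve one a warm-up and combine the rest? Because the machine keeps working the custard while it measures. Curve four describes something that has been sheared three times already. A product built on starch and gum can lose friction faster than its richer counterpart, so it catches up. You could tell your manager that nothing was lost, having deleted the best evidence that something was. Perhaps breakdown frees oil to form a film, although that explanation is unconfirmed.

Put a number on the change by taking (first − fourth)/first at the low-speed peak for every fill. And if you suspect disc wear, refill over the same cleaned disc. Fresh custard cannot undo permanent wear, so see whether the high friction comes back.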